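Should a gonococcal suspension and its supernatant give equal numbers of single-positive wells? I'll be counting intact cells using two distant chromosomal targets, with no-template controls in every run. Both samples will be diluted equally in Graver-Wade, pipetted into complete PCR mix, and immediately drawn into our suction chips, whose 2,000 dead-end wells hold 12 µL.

Stray amplicons are the familiar worry with singles, but your blanks cover that. Equality also requires that preparation affect sample and control alike. When only one contains a reservoir of signal that a reagent can release, identical handling has unequal effects. Your suspension has such a reservoir in its cells, so expect it to give extra singles, by an amount that depends on your mix. You would overestimate free DNA and probably undercount cells.

The release occurs because gonococci lyse in PCR reagents, and immediate loading only narrows the window. Give the chip the cells first, as 2.5 µL of medium with about 250 colony-forming units. Add 8 µL of mix containing 5 µL of 2x master mix next, and oil promptly afterwards. Treat the supernatant identically. With each cell's DNA now trapped in its own well, the two samples should show similar numbers of singles.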